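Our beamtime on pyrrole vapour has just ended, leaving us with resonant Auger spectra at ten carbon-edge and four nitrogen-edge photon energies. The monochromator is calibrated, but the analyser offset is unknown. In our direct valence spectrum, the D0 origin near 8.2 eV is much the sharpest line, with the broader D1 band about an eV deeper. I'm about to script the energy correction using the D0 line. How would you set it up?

You know that D0 line is prominent only from direct ionisation. At the carbon edge, motion in the core-excited state reshapes the progression, and exciting equivalent carbons can activate new modes. The origin keeps its energy but can become impossible to pick out. A script could lock onto an excited level, lowering binding energies by up to a few tenths of an eV. Leading edges and fits with the direct spacings are unreliable too.

Build the script around whichever band best keeps its envelope.

1. Calibrate the direct spectrum on the D0 origin.
2. Superimpose direct and resonant bands at equal resolution for all fourteen energies, with free height and offset.
3. Select the least altered band with a clear peak. D1 is the likely candidate, but evidence is limited, so confirm its shape and strength at each edge.
4. Take BE_ref from that peak in the direct spectrum, about 9.2 eV for D1.
5. Shift each spectrum by Δ = (hν − BE_ref) − KE_ref, where KE_ref is the observed peak position.

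Revisit your choice if Δ follows the absorption curve at unchanged settings.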